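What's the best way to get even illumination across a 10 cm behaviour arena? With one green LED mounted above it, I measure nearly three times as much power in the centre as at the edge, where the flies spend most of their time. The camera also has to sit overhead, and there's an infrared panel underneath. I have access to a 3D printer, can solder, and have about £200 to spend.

I'd replace the single LED with a ring of them around the camera's line of sight. A ring about 16 cm across and 10 cm above the floor should get you within roughly 10% across the arena, without disturbing the infrared panel.

- Use 12 evenly spaced, wide-angle 3 W green LEDs of your current wavelength, without lenses and pointing straight down (about £30). Expect tens of µW/mm², and check this covers the intensity you need.
- Mount them on an aluminium plate with heatsinks and a central camera hole (about £30). Print an adjustable-height holder in PETG, since PLA softens when warm.
- Wire them in series to a dimmable 700 mA constant-current driver, such as a Mean Well LDD-700H, with an enclosed 48 V supply (about £40). An Arduino can time the pulses.
- Put an infrared long-pass filter on the camera (about £25), so the stimulus doesn't upset tracking.

To tune it, measure at fly height with the lid on, at the centre, halfway out and at eight points around the edge. Keep the sensor flat, using a printed jig. Lower the ring if the centre is brighter, and raise it if the edge is. Use clear or shallow sloping walls, because opaque ones shade exactly where your flies walk. Finally, run your longest stimulus and check that the floor warms by less than about 1 °C, adding a fan to the heatsinks if necessary.

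If you have plenty of power to spare, first try raising your existing LED to 20 to 25 cm, beside the camera and without a lens. That should bring the edge to nearly 90% of the centre, although you may lose about tenfold in intensity. If you only need dim light, green LED strip inside a matt white cylinder about 20 cm wide is easier to build and gives very soft shadows.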